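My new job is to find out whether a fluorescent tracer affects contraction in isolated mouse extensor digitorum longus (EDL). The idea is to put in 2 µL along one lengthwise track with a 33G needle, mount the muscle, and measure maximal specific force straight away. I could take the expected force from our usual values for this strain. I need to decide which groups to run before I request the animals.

Those usual values describe muscles that nobody has put a needle into. In isolated rat EDL, two lengthwise 30G passes acutely take away about 30% of maximal specific force, with or without saline. If anything similar happens here, I could blame the tracer for my own technique.

I can't just borrow the factor of 0.7, though. It hasn't been established for a mouse muscle, a finer needle or a single track, so I need my own number.

I'll inject vehicle into one EDL from each of five mice, exactly as I intend to inject the tracer. The opposite muscles will wait uninjected for the same time. I'll compare maximal specific force using full tetani, including 100–200 Hz, since a twitch could look fine despite damage. For each pair, I'll divide injected by uninjected force.

If the sides match, tracer versus identically injected vehicle will be enough. If the injected side is weaker, I'll multiply our usual force by my average ratio for planning, add untreated and dry-needle groups, and still judge the tracer against vehicle.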